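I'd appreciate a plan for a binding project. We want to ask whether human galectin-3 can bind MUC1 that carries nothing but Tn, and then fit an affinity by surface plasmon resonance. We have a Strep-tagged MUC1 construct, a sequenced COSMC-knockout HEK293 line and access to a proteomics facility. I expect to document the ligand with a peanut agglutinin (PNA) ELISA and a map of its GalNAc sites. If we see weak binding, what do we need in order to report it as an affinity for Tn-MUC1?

Above all, you need to know whether the ligand carries core 1. Galectin-3 can bind that structure, so a small amount could change the meaning of a weak response.

When COSMC-knockout HEK293 cells are engineered to make core 3, their MUC1 reporter gives minor glycopeptides that MS assigns as core 1, while PNA ELISA appears blind to them. Evidence for plain knockouts like yours is thin, and labs differ in what they find, so test your line. Your proposed documentation would leave the question open, because the ELISA has a detection floor and a closed GalNAc-only search can never return core 1.

1. Obtain a C1GALT1-knockout line and express your construct in it and in your COSMC knockout. Neither should have core 3 engineering.
2. Isolate both proteins through the Strep tag. Selecting with VVA favors Tn and can hide what you are looking for.
3. Remove sialic acids from an aliquot of each, digest, and have the facility run the pair together by LC-MS/MS with electron-transfer fragmentation.
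4. Specify the search yourself, as this is the step that matters most. Ask for variable additions of 365.1322 Da (Hex1HexNAc1) and 203.0794 Da (HexNAc) on serine and threonine, plus any other glycans you expect.
5. Require fragments that pin Hex1HexNAc1 to one residue before anything is called core 1.
6. Use the C1GALT1-knockout sample as background. Localized Hex1HexNAc1 above that level points to residual core 1 in your COSMC material.

Your existing cells would be fine for a question that tolerated a little core 1, but this one depends on its absence. The C1GALT1 knockout is a workable source of ligand because it lacks the synthase itself, whereas your line lacks only the chaperone. Make the binding batch there, verify it by MS, and put that verified protein on the chip.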